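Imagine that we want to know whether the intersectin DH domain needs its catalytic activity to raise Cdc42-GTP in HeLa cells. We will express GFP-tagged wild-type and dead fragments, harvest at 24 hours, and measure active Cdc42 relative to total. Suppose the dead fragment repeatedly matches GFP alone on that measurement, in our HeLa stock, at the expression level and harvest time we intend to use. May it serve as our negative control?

It may, and I want you to see why. You would have reason to worry if the mutation were your only evidence that the fragment does nothing. A protein that cannot catalyze may still bind. In PC12 cells, an overexpressed dead DH domain from βPIX drives active Cdc42 up, and the likely explanation is that it occupies myosin II and lets the cell's own exchange factors escape inhibition. Use a fragment like that as your sole baseline, and you subtract away whatever it shares with the wild type. Different labs get different results, which is why you check against the tag in your own system.

Now look at what we were given. Our fragment matches GFP alone, time after time, with the same cells, readout, expression level and harvest time. That is exactly the evidence a negative control needs.

So we transfect the two fragments side by side, lyse at 24 hours, and divide active by total Cdc42. We read a reproducible excess with the wild type as dependent on catalysis, and we keep the dead fragment as our negative control.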